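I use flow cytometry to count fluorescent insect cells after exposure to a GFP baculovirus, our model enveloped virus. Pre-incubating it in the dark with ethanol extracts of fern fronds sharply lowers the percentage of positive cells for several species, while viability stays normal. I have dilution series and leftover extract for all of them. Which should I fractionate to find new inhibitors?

Fluorescent cells become scarcer whenever something disables the virus, including pheophorbide A, a chlorophyll product common in leaf extracts. Traces can cause the whole drop, even in darkness, so inhibition alone is a poor guide. Measure the pigment against a standard by HPLC at 650 nm. Since results vary between labs, check its potency by titrating pure pigment through your identical cytometry assay. Read expected inhibition from that curve at extract dose × pigment mass fraction, diluting if it nears 100%. Prioritize strong inhibitors that surpass expectation beyond measurement and prediction error.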